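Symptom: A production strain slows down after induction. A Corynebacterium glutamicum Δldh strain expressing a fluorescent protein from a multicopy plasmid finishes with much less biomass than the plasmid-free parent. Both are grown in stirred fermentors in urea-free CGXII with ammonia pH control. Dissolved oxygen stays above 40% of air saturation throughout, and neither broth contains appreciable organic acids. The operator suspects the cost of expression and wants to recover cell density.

Likely cause: Expression burden is the right first suspect. Missing urea can hold back Δldh in oxygen-limited cultures, where the parent makes abundant lactate and draws far more ammonia than the mutant. In that setting, urea should be tested before the strain is judged. These cultures are fully aerobic and neither accumulates acid, so that difference in dosing does not arise. Follow the normal checks for burden.

Action:

1. Grow the induced strain, an uninduced culture and an empty-vector Δldh control in replicate in the existing medium. Match the inoculum, antibiotic and aeration.
2. Compare growth rates before and after the induction time. If only the induced culture slows, expression is the likely cause.
3. If the empty-vector control also trails the parent, include plasmid-free Δldh to separate the host from the costs of the plasmid and selection.
4. Reduce the inducer, induce later, or use a weaker promoter or lower-copy vector.

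Verification: Growth should improve as expression falls. Select the setting with the best protein titre and volumetric productivity, which need not be the densest culture.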